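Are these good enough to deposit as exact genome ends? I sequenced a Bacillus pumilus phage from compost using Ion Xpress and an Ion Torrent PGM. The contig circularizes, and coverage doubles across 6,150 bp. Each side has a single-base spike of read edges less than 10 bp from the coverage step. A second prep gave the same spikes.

Not yet. Losing terminal DNA moves spike and step inward together, and a second prep can do likewise. Either spike could be about 75 bp short even if the other is exact. That size is poorly established, so measure each end yourself.

Run Sanger reactions directly on virion DNA, priming outward from within the repeat, 150–250 bp before each spike. The last genomic base precedes the untemplated A where the signal falls by about half. Until then, deposit both coordinates as approximate and 6,150 bp as a likely minimum.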